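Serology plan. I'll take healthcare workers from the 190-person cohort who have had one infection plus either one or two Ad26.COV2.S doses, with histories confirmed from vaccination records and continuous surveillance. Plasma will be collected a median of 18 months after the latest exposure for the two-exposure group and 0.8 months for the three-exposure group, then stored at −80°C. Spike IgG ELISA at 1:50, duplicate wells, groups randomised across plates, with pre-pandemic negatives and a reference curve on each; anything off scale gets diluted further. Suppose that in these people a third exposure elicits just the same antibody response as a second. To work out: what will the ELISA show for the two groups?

A spike ELISA measures the IgG circulating on the day blood is drawn, which depends on both the size of the response and the time since it was triggered. After an exposure, short-lived plasmablasts drive IgG to a peak at roughly two to four weeks. Levels then fall over several months, as IgG has a half-life of about three weeks, before settling towards a plateau maintained by long-lived plasma cells.

The three-exposure group, at 0.8 months, will be sampled near that peak. The two-exposure group, at 18 months, will be well into the plateau, and continuous surveillance makes it unlikely that many have had an unnoticed boost. Antibody after Ad26.COV2.S is comparatively durable, but I would still expect an appreciable decline over that interval in previously infected people.

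So the ELISA should show higher spike IgG in the three-exposure group, even though the two responses are identical by assumption. A rough expectation is a severalfold difference, with some overlap between individuals. Randomised plates, duplicates and reference curves will measure that gap accurately, and further dilution will keep saturation from hiding it, but none of them removes the effect of sampling time. Reading the gap as a benefit of the third exposure would be wrong.

Adjusting statistically for time since exposure will not rescue the comparison if the groups' intervals barely overlap, because time and exposure number then cannot be separated.

Change to the plan: sample both groups at matched intervals. The best option is to use banked plasma, if available, from about three to four weeks after the second exposure. Otherwise, bleed the three-exposure group again at about 18 months, excluding anyone reinfected. With matched timing, the groups should show similar levels.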